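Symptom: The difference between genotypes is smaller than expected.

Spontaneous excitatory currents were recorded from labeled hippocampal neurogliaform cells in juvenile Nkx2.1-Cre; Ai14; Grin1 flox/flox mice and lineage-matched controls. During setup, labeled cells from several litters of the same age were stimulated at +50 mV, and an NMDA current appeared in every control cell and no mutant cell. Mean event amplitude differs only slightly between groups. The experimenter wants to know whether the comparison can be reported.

**Possible cause:** A knockout effect can look small when many reporter-positive cells retain the receptor. This happens with the Htr3A-Cre BAC driver, where something like half of labeled neurogliaform cells keep NMDA/AMPA ratios in the control range. Such a cross requires classifying each cell by its ratio before analysis.

**Assessment:** That explanation does not fit here. The setup recordings showed uniform loss in this cross, cell type and age, while the controls showed that the rig could detect the current. Nearly complete loss is also what Nkx2.1-Cre normally produces with this allele. There is no reason to split the mutant group or collect extra cells to make up for escapers.

**Action:** Go ahead with the ordinary genotype comparison. Apply the same access resistance limits and event detection threshold to both groups, and include every labeled cell that passes. Calculate mean amplitude per cell, then compare genotypes while accounting for cells that came from the same mouse. Report the small difference with its confidence interval, and include the setup recordings as validation of the knockout.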